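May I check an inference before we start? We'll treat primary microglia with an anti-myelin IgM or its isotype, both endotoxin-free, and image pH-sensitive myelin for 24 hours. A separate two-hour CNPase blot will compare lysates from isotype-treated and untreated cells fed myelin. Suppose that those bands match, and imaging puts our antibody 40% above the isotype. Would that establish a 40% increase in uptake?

Reviewers usually ask about endotoxin activating the cells, but your preparations are free of it.

I would look at how your baseline earns its trust: it is validated with one method at one time, then relied on with another much later. A control is neutral only under the conditions where that was shown. If it inhibits elsewhere, the deficit is booked as a benefit of the test treatment.

Control IgM can behave in just this way, matching or exceeding vehicle in two-hour lysates while suppressing later fluorescence. Why is unknown, and the evidence comes from one laboratory. Still, your matching bands wouldn't exclude a 30% fall by 24 hours, which is enough to give an inactive antibody your entire result. The increase would remain unproven.

Carry vehicle, isotype and test antibody through both assays, with matched buffers and myelin throughout, and measure isotype/vehicle separately for each readout and duration. Repeat with at least three independent cultures, using log ratios for the confidence intervals. Quote antibody/vehicle as the increase, and only if its lower limit exceeds 1. Present antibody/isotype beside it as your test of specificity.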